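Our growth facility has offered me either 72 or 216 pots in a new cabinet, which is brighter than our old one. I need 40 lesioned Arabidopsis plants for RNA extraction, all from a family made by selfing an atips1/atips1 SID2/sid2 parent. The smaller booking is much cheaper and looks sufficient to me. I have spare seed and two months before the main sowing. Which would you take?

Reserve 216 pots. The smaller booking relies on heterozygotes forming lesions, but sid2, despite its recessive reputation, can block atips1 lesions with one copy. That would leave you about 18 usable plants from 72.

Use the two months to learn how heterozygotes behave in that cabinet. Dominance is known from a single allele combination and may not hold under stronger induction.

Grow spare seed there alongside atips1 controls, inducing everything at the age and day length planned for the main experiment. Genotype the plants and record the fraction with lesions among SID2/SID2 (a), SID2/sid2 (b) and sid2/sid2 (c). Your expected yield per plant is p = a/4 + b/2 + c/4. Heterozygotes matter most because they make up half the family.

For about 97.5% confidence, require Np − 2√(Np(1−p)) to be at least 40. If heterozygotes stay clean, p is 0.25 and you need 211 established plants, so sow extra and thin to one per pot. Switch to 72 pots only if p proves close to 0.75.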